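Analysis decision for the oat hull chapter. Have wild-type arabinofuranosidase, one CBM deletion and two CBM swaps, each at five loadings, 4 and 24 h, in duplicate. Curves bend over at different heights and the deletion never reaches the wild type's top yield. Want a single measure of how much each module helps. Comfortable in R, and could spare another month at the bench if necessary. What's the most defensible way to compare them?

I'd use the molar enzyme dose needed to reach the same arabinose yield at a fixed time, expressed relative to wild type. That gives you statements such as "the deletion needs five times as much enzyme to release 20% of the arabinose in 24 h". Dividing the deletion's dose by each CBM-bearing variant's dose then gives the benefit of each module relative to that deletion. Avoid comparing EC50 values, since half of each curve's own maximum is a different yield for each enzyme.

Choose a target that all four curves cross within the measured loadings, preferably while they are still rising. Make 24 h the main comparison and analyse 4 h separately. In R, fit blank-corrected yield against molar dose with a saturating curve for each enzyme, using nls or drc and letting the plateaus differ. Five loadings support a two-parameter hyperbola, provided the residuals look reasonable. Invert the fits at your target and calculate 95% intervals on the log dose ratios by the delta method. If you use drc's ED function, set type = "absolute", because the default is relative to each curve's maximum.

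Repeat the calculation at a lower and a higher target. With different plateaus the ratio will depend on yield, so always state the target, show the curves and report yield at the highest loading alongside it. Where the deletion never reaches a target, give the ratio as a lower bound rather than extrapolating.

I'd spend one or two weeks of that spare month on three independent runs, with seven or eight twofold loadings bracketing the target and the deletion taken to at least ten times its present maximum. Same-day duplicates mostly capture pipetting and sampling error. Also add fresh deletion, wild type or buffer to parallel 24 h deletion digests. If fresh deletion restarts release, the plateau reflects too little active enzyme. If only wild type does, the CBM probably opens up additional substrate, which deserves its own result in the chapter.

If your deletion retains a long glycosylated linker, that could handicap it and inflate every module's apparent benefit, without changing their ranking. Linker effects vary, so if time allows, check with a linker-free construct ending a few residues past the catalytic domain's last helix or strand, and confirm it is stable. If it needs clearly less enzyme, use it as the baseline for the benefit of module plus linker, and show both deletions.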